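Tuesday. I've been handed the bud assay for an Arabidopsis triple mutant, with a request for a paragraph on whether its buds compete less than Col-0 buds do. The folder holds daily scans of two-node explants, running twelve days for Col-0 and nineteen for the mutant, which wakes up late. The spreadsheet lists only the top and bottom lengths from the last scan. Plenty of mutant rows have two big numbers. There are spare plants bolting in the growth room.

Most people would start by computing the relative growth index, longer length over summed length, and calling anything near 0.5 weak competition. But I can imagine two histories for a row reading 36 and 32 mm. The buds might have grown together. Or one reached 36 while holding the other at 2, then stopped and let it through. Both finish at 0.53, yet the second stood at 0.95 along the way. I can't dismiss that as a rarity, since in some genotypes it happens often enough to pull down the mean. Nor do nineteen days guarantee a matching stage, because a late starter needn't keep growing for longer.

So I need both lengths from every scan. I'll count a bud as active above about 2.5 mm/day, after seeing whether that cutoff splits slow from fast growth here. Explants with no active bud get no index, and the percentage active gets its own column.

The plot that decides my paragraph is top length against bottom length, one line per explant, with days connected. Travel up the diagonal suggests weak competition. Staying by an axis is dominance. Leaving an axis abruptly for the diagonal is sequential growth, which fits strong inhibition and later release. I'll tally these by genotype, then look at lengths over time to see whether each latecomer really waited for the leader to slow.

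For sequential explants I'll also draw the index by day, where catch-up would show as a hump. I can add values from before the leader stalled, labeled as supplementary because that isn't a validated correction.

The longest bud's days to threshold and top growth rate go in separately, as lateness alone doesn't prove strong competition. With the spare plants I'll run one-node and two-node explants together, to see whether delay or arrest happens without a rival. Why leaders stop is unknown, so I won't offer a mechanism.

If I find no handovers, the final index will do.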